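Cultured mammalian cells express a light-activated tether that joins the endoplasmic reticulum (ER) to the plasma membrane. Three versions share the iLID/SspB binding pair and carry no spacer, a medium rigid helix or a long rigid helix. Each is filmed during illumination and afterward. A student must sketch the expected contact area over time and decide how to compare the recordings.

**1. Most people would first sketch the shortest tether holding longest, since it concentrates the partners. Does that work?**

No, it reverses the order. Draw the longest spacer rising soonest, falling slowest and leveling off highest, even after peak normalization. Its contacts grow larger, with little change in number. Greater reach may engage more tethers, but that explanation is unproven.

**2. What makes the comparison fair?**

Match expression, because extra protein also enlarges contacts. Match illumination, because brighter light speeds formation and recovery. Segment the plasma membrane partner's channel by top-hat filtering and Otsu thresholding, excluding pre-existing intracellular puncta, to obtain the contact area fraction A.

**3. Which numbers capture the difference?**

Fit the rise with A(t) = A₀ + ΔA(1 − exp(−k_on·t)) and the decline with A(t) = P + (A_peak − P)exp(−k_off·t). Leave P free, since forcing a return to baseline hides lingering contacts. Report both half-times, ln2/k, and the residual fraction, (P − A₀)/(A_peak − A₀). Keep filming at non-activating wavelengths to check the plateau, and claim incomplete recovery only for the period observed.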